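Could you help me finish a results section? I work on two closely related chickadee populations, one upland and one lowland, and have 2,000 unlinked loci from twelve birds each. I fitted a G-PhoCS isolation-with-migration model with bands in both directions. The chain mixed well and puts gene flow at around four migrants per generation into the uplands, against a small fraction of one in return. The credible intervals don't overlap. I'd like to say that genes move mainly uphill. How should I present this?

Hold off on "mainly uphill." Once Nm passes about 1, another run on the same data can change the magnitude and reverse the asymmetry. The likely cause is that nearly panmictic populations retain little information about direction. A chain can settle on one explanation and give narrow intervals around it, so your nonoverlapping intervals don't decide the matter. There is no established correction factor.

Here is what I would do.

1. Run at least three independent chains, each with its own seed.
2. Convert them separately: Nm(lowland to upland) = M(lowland to upland) × θ(upland) / 4. M is the mutation-scaled migration rate and θ is the mutation-scaled population size. For downhill flow, use the reverse rate and the lowland θ.
3. Compare sizes and directions. If either direction is above about 1, distrust both, including your small downhill value. Never merge conflicting chains.
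4. Simulate sequences with your population sizes, divergence time and sampling. Cover uphill-only, downhill-only and equal migration at Nm of 0.01, 0.1, 1, 2 and 10. Analyse them in replicate with your real settings. Check whether one-way flow is identified correctly and whether equal flow comes back lopsided. The threshold is approximate and rests on limited evidence, so this also shows where it lies for your birds.
5. Publish the estimates from every chain. If you need one number, you may give the highest Nm, labelled as a maximum because it leans upward.
6. Seek separate support for extensive exchange, such as near-zero FST, f4 tests, ancestry tracts or a site-frequency-spectrum model.

Claim uphill movement only if the chains agree and the simulations show that direction is recoverable. Otherwise, write: "Estimated gene flow was high (Nm > 1), enough to limit neutral differentiation. G-PhoCS can be unstable at this level, so we leave its exact amount and direction unresolved."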